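When two things can each secure a result, taking one away makes it seem idle. Consider non-replicating HIV particles, whose cores normally need the stabilising molecule IP6 to make DNA once opened. Open them with only a little pore-forming peptide and they manage without added IP6, possibly because remaining membrane holds the core together. Counting DNA copies cannot reveal what kept the core intact.

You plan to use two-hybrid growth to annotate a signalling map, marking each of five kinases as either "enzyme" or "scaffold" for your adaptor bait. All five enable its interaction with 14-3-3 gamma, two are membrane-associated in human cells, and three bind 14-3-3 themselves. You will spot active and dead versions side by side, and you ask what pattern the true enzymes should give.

Your spots, too, show only that the result was secured, so anything standing in for catalysis will hide its loss. Think of phosphorylation as the IP6, and a kinase clasping both partners as the membrane. The resemblance is one of logic, and the clasp is probable rather than proven. Some true enzymes should stop giving growth when inactivated, but others, especially among those three, may carry on. Your map would wrongly call them mere scaffolds.

Please add a third label, "phosphorylation undetermined", because a kinase whose dead form supports growth may be both scaffold and enzyme. The virologist can raise the peptide dose, but you have no established equivalent. Classify all five in mammalian cells, giving the adaptor active kinase, dead kinase or empty vector at comparable expression. Measure its phosphorylation and its binding to immobilized 14-3-3. Write "candidate enzyme" where the active form raises both above both controls, and report negatives as "not detected".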